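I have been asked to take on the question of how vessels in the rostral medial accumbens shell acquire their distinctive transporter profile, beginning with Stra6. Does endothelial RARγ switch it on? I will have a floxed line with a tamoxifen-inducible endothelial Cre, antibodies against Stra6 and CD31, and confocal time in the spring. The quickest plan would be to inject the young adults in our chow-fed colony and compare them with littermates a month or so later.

The word I need to take seriously is "acquire". Those adults already express Stra6, and deleting RARγ on chow only moderately lowers it, even five to seven weeks on. I could easily misread that as a minor role. Yet these vessels make almost no Stra6 during a week of refeeding if the receptor is removed while the mice are depleted. So I need deletion to come before the vitamin.

That means new litters, since I have no assurance that later deprivation would do. I'll put dams on 0 IU/kg vitamin A at embryonic day 14 and wean onto the same food. The gentler 2,400 IU/kg option is no use, because Stra6 stays strong on it. Developmental deprivation will have to go into our animal protocol.

At 4 weeks, knockouts and Cre-negative siblings all get three daily intraperitoneal doses of tamoxifen, 2 mg each. At 5 weeks I'll introduce 14,000 IU/kg, leaving some of each genotype deprived, and at 6 weeks I'll collect everyone. Seven days is enough to bring wild-type staining back to about the supplemented level.

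I'll trace CD31-positive vessels blind and calculate what percentage of their length is Stra6-positive. The comparison I care about is refed minus depleted, in knockouts versus controls. I should fix strong and weak thresholds beforehand, since weak staining doesn't clearly separate the genotypes.

What about any vessels that still light up? I'll save sections for Stra6 staining together with an in situ probe against the deleted exon, checking that it reliably marks positive vessels in controls. If the stained cells retain the exon, my deletion needs improving. If they don't, I'll simply say that some signal remains.

My claim will concern the first week of Stra6 induction, with maintenance and the other transporters left for separate projects. I'll order the deficient diet and schedule the matings.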